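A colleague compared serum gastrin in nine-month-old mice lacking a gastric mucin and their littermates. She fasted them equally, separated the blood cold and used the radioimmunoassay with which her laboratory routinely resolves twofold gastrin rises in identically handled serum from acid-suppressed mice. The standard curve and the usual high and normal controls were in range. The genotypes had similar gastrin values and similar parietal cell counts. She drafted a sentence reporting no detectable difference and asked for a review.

Her reading is sound. A null gastrin result is doubtful when the assay has never been shown to detect an elevation in mice, as when a human ELISA is adopted on the strength of a citation and a good curve. In that situation, sera from known hypergastrinaemic mice are needed to tell a real null from an assay failure.

Here the assay already resolves modest rises in mouse serum, in her laboratory and with her sample handling. The routine high and normal controls show that it also worked on the day. There is no reason to obtain another panel of animals or repeat the measurement on a second platform, and the parietal cell counts agree with the hormone result.

She should finish the ordinary analysis. The fold change is exp(mean ln mutant − mean ln littermate), with a Welch confidence interval calculated on the logs and transformed back. She can report no detectable difference at nine months, name the assay and give the interval to show what size of change remains plausible.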